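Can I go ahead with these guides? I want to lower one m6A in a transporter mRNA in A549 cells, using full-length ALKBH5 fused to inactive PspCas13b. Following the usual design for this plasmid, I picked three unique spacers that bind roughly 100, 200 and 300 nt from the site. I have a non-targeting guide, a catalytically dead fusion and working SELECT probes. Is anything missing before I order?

Your editor is full-length ALKBH5 on dCas13b, and flanking guides are a reasonable choice for it. Go ahead and order them.

Distance becomes a serious problem when the isolated ALKBH5 catalytic domain is joined to dLwaCas13a by a short linker. That construct appears to need a spacer covering the adenosine, possibly because the trimmed enzyme holds RNA more weakly. You have a different Cas13 and the whole enzyme, a combination reported to act over hundreds of nucleotides or more. There is no reason to impose the overlap requirement on it.

Test each guide separately alongside your two controls, since efficiency varies between guides and transcripts. For SELECT, subtract the Ct of an unmethylated position on the same mRNA from the target Ct. Subtract the corresponding difference for the non-targeting sample, then calculate 2^(−ΔΔCt). More product means less methylation. Keep the guide giving the largest reproducible rise that the dead fusion does not show.

Given this editor's reach, also assay any other mapped m6As on the transcript before attributing a phenotype to your one site.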